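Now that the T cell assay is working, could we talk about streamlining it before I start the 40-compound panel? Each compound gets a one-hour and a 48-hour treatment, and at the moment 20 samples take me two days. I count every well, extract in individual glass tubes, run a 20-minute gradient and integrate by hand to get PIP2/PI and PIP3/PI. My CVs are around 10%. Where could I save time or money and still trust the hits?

The biggest saving is to screen lightly and confirm thoroughly. I'd test one concentration in duplicate at both times, giving 160 samples, or about 200 with controls. With a 10% CV, duplicates against six vehicle wells give roughly 8% error on the difference, so a 25 to 30% change is a sensible threshold. Put vehicles and a PI3K inhibitor control on every plate, and use one donor or cell batch for the first pass.

Next, count only the starting suspension for the one-hour treatments, since your ratios correct for input as long as PI per cell is stable. Keep a quick flow count with viability at 48 hours, when death and altered growth can masquerade as hits. Watch PI relative to its standard at both times. Some compounds might lower PI even in viable cells, hiding a PIP2 or PIP3 loss behind a flat ratio, and the counts help distinguish that from fewer cells. Where PI per cell shifts, report each lipid per cell. If that is too noisy, score the compound as undetermined at 48 hours and rely on its one-hour result, provided PI is stable there.

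Automate integration in Skyline or your vendor's software. Check it against a batch you integrated manually, then review only flagged peaks and weak PIP3 signals. Restricting the method to a few abundant species helps, but keep several, since T cell acyl composition can shift over two days.

For extraction, quench and freeze washed pellets so that harvests needn't wait for processing. Try 2 mL polypropylene tubes with a repeating dispenser, or glass inserts in a 96-well rack if recovery or background suffers. Keep the internal standards, cold quench and exact stimulation timing, and acidify only as many samples as you can wash promptly. Any TMS-diazomethane work must stay in the hood.

I'd leave the gradient until last. Two hundred injections take about 67 unattended hours, so developing a 10-minute method mainly pays if instrument time is expensive or scarce, and it risks suppressing PIP3.

Before starting, compare the old and new workflows on six vehicle and six inhibitor samples each, looking for the same effect size and CVs below about 15%. If that fails, restore the original extraction first. Confirm hits, borderline compounds and any that shift PI with dose responses in three independent experiments or donors, using your current method.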